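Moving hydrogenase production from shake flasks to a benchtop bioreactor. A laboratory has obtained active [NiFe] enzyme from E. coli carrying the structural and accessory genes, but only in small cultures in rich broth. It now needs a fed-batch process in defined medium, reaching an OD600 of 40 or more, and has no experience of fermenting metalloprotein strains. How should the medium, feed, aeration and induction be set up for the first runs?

Grow the biomass aerobically, then induce cool and slowly so that maturation keeps pace. First confirm activity in flasks of the defined medium, comparing 1, 5, 25 and 100 µM nickel, since the best dose differs between labs and systems and more can lower activity.

- Use a mineral medium such as Riesenberg's, with 15 g/L glucose, thiamine, trace elements and antibiotics. Hold 30 °C and pH 6.8 with ammonia.
- When the oxygen spike signals glucose exhaustion, feed 500 g/L glucose with 10 g/L magnesium sulfate heptahydrate exponentially at 0.12 per hour.
- Keep dissolved oxygen at 30% using stirring and 1 vvm air.
- At OD600 30 to 40, cool to 20 °C, cut the feed to a third, and add 0.1 mM IPTG (for lac-controlled promoters), nickel chloride (provisionally 50 µM, adjusted for your flask results and the greater biomass) and 200 µM ferric citrate.

Follow activity and acetate for 24 to 40 hours. If the enzyme is soluble but inactive, try 5 to 10% dissolved oxygen after induction, then both lower and higher nickel.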